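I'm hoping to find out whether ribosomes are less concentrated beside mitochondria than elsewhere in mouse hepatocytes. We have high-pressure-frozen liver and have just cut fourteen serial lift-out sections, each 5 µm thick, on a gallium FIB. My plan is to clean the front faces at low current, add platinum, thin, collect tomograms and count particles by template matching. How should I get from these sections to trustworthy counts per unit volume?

Your counts depend on even lamellae, and I would change your preparation to get them. Thickness streaks, known as curtains, alter both the local volume and how readily particles are detected. A streak beside a mitochondrion could pass for a change in concentration.

The essential change is to put platinum on the section tops before cleaning the faces. Newly cut tops are unprotected, and the beam seems to transfer their relief into the face even at low current. Platinum laid over those grooves has gaps, where curtains start.

Make sure every section is well anchored. With the grid perpendicular to the gas injector, give the tops roughly 20 seconds of organometallic platinum. Next, bring the grid perpendicular to the ion beam and run a cleaning cross-section through the cap at each leading face, at 30 kV and 1 nA with a depth setting near 4 µm. Look at the result. Grooves should send you back to the cap before you consider less current.

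Go to the milling angle, around 10°, and coat the faces for roughly 60 seconds. Use 1 nA down to 2 µm, 0.5 nA to 1.4 µm, 0.3 nA to 800 nm and 0.1 nA to 500 nm. Reach 150–200 nm at 50 pA, with 0.4–0.8° of overtilt to even out the rear.

The benefit is unquantified, comes from plant roots on a single microscope, and has not appeared consistently in other labs. Try one liver section first, adjusting deposition so that the cap survives polishing and some front coating survives thinning. Cryo-TEM should show a solid platinum band. Streaks leading from holes in it mean the face preparation or coating needs attention. Assess vitrification separately, since this cannot improve it.

Finally, divide counts by the cytosolic volume measured in each tomogram, and check that apparent depletion does not follow the milling direction.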